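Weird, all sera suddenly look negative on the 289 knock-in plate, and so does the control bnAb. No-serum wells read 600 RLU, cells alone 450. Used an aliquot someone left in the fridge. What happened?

Assuming this is a pseudovirus neutralization assay and the fridge aliquot was the virus, it has most likely lost infectivity. Your no-serum wells are only about 1.3 times the cell background, and you want at least 10 times. With almost no infection to inhibit, even the control bnAb looks negative. The plate is invalid and tells you nothing about the sera.

Env pseudoviruses can lose titer at 4°C, and you don't know that aliquot's history. Take a fresh one from the minus 80 freezer, thaw it just before use and titrate it before spending more serum. Run serial dilutions beside the fridge aliquot, if any remains, and a parental virus that you know works. Read at about 48 hours for TZM-bl cells.

If only the fridge aliquot fails, discard it and repeat the plate. If the fresh knock-in is also weak while the parent works, the stock is low in titer or the mutation has reduced infectivity. Check that you used the dilution established for this particular batch, since the parental dilution may be far too high. Use more virus, or sequence the Env plasmid and make a new prep, concentrating it if necessary.

If the parent fails too, look at the cells and reagents. Try fresh luciferase substrate and healthy, low-passage cells, and check that DEAE-dextran went in at your usual concentration. You can skip this if other viruses gave normal signals that day with the same cells and reagents.

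For the repeat, choose a dilution in the linear part of the titration that gives comfortably more than 4,500 RLU, ideally tens of thousands, without visible cell killing. Run parent and knock-in together with the same serum dilutions and a bnAb unaffected by the 289 glycan, so any drop in titer is interpretable. Freeze the stock in single-use aliquots labeled with the batch and working dilution.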